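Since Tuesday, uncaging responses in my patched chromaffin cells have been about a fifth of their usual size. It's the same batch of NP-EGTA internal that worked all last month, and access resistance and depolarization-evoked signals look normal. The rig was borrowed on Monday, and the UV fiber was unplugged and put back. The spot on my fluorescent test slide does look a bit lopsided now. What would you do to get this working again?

Your best bet is that the fiber went back slightly misseated, so much less UV reaches the cell. The lopsided spot points that way, and normal depolarization responses argue against trouble with the cells or detection.

With the source off, unplug the fiber and inspect both ends with a magnifier. Clean them with lens tissue and isopropanol, then reseat them fully, with any connector key in its slot and no tight bends. Check that the borrower didn't leave a filter in, close an iris or change the flash energy.

Next, wearing UV eye protection, image a thin fluorescent film at low intensity. Adjust the coupling and focus until the spot is bright, symmetrical and centered where your cells sit, in their focal plane. If it stays lopsided, project the fiber output onto white card. An even disc puts the fault downstream, whereas a dim or ragged one suggests poor input coupling or a damaged fiber, so try a spare.

Confirm on a cell at last month's settings before turning up the power. If the light is restored but responses remain small, thaw a fresh aliquot of internal. Once it works, save a spot image and, if you have a meter, record the energy at the objective for a quick check after the next loan.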